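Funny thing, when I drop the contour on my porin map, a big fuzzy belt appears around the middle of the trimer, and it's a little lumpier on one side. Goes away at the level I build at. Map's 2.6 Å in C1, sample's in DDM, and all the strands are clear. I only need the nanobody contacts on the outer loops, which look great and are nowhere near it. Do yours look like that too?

Yes, that's how a membrane protein in DDM normally looks. The belt is the detergent micelle covering the hydrophobic waist of the trimer, where the outer membrane used to be. The detergent molecules sit differently in every particle, so they average to weak, fuzzy density that appears at low contour and vanishes at the level you build at.

A little lumpiness on one side is normal too. Micelles aren't perfectly even, and in C1 there is no symmetry averaging to smooth them out. With clear strands at 2.6 Å and the nanobody contacts well away from the belt, there's no reason to subtract it or reprocess.

Leave it unmodelled and carry on with the interface. PISA will give you the buried area and a list of likely hydrogen bonds and salt bridges to check against the density. For the overview figure, a low-pass filtered copy of the map, shown transparent at low contour, makes good use of the belt by showing readers where the membrane sits relative to the nanobody.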